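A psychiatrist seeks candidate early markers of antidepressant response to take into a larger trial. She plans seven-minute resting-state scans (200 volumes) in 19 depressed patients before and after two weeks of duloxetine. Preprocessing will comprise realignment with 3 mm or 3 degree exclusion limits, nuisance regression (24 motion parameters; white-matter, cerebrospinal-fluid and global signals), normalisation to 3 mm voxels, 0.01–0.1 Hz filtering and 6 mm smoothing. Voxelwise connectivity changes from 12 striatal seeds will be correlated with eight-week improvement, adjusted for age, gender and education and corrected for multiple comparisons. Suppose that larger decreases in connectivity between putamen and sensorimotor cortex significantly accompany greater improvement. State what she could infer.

Let's start with the timeline. We measure connectivity change at two weeks and improvement at eight, so the signal comes early enough to be useful. What else could link them?

Head movement is one possibility, since a 3 mm limit admits small jerks whose effects can survive regression. But we are correlating changes within patients, so a person's stable tendency to move largely subtracts out, and random differences between scans mostly add noise. We would need the change in movement to track later improvement. With 19 patients and three covariates, even an uncorrected result requires a partial correlation of roughly 0.5, and a corrected one will usually be well above that. To create it alone, movement would have to be strongly tied both to outcome and to the connectivity left after removing 24 motion terms and the tissue and global signals. Easing agitation could contribute, but it is unlikely to supply that much. Checking against the change in mean framewise displacement is easy with the realignment output.

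Next we have the search itself. When we pick the strongest clusters from 12 seed maps in a small sample, their correlations will tend to be inflated, even after proper correction. That matters considerably for sizing the next trial, but much less for choosing what it should test.

Finally, everyone receives duloxetine, so we cannot separate a drug effect from placebo response or natural recovery. That limits claims about mechanism, although an early sign of recovery could still be a useful marker.

She can therefore infer that an early fall in putamen–sensorimotor connectivity is associated with greater eight-week improvement in duloxetine-treated patients, and is a reasonable candidate marker to take forward. We would prespecify that connection and direction, power the trial for a smaller effect, and test whether it adds to two-week symptom change, with a comparator arm if she wants to claim drug specificity.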